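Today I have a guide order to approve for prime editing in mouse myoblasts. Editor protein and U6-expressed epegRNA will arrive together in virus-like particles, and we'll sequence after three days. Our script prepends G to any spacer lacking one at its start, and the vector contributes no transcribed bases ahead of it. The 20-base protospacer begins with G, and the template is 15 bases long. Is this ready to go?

An automatic rule for improving production makes me wary when the product comes as one small dose. Whatever it costs in activity won't be recovered through further expression.

With these particles, an extra G can reduce editing some three- to fivefold at certain targets, probably because the overhang hampers loading of the limiting guide. That would make a good site look poor, and would call for a 20-mer with its first base either retained or swapped for G.

But the penalty requires an overhang. This protospacer has its own starting G, so the script leaves it untouched, and the vector adds nothing. The spacer is already twenty fully matched nucleotides with the start that U6 prefers. I'll approve the order and run the experiment as written.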